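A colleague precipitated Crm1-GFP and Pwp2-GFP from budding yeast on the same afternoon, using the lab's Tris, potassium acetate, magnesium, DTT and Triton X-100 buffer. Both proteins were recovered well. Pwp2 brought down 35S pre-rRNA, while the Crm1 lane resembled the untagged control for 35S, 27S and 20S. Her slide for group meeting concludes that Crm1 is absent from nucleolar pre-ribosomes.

The conclusion does not follow, because Crm1's known cargoes are missing too. This buffer can lose every Crm1 association with pre-ribosomes while serving Pwp2 well. She should bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. Added Ran is unnecessary. Evidence for this recipe is limited, so she should compare both complete buffers on one extract, and judge 35S only once 27S and 20S appear.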